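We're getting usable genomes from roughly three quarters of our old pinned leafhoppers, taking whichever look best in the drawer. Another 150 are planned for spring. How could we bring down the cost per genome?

The best saving is usually to screen every library shallowly and pay for depth only on the good ones. Three quarters is a respectable success rate, but appearance says little about DNA quality.

- Compare your past successes by collector, year and collection series, since killing and storage methods often matter more than looks. Test two or three specimens from unfamiliar series before taking more.
- Check sex and size within each series too. Among tiny air-dried insects, larger specimens can give weaker libraries, possibly because they decay longer before drying. This does not hold everywhere, but if your own failures fit, favour the smaller ones, usually males, where either sex will do.
- Sequence about 1 million reads per library, then rank them by endogenous content, insert length and projected complexity. Drop poor ones and repool the rest according to the reads each needs.
- Match read length to inserts. With fragments around 50 to 70 bp, much of a 150 bp paired run is adapter, so compare quotes per usable base and fill whole lanes.
- Prepare libraries in plates with homemade beads and an inexpensive protocol such as the Santa Cruz Reaction. Validate any changes or half volumes on eight existing extracts before spring.
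- Lower the depth if your question allows. About 2 to 4x serves for population structure, while individual genotypes need nearer 15x.

If sequencing dominates your bill, start with screening and depth. If preparation does, start with specimen choice and reagents. Leafhopper genomes can be large, so if you only need a phylogeny, UCE capture may be considerably cheaper.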